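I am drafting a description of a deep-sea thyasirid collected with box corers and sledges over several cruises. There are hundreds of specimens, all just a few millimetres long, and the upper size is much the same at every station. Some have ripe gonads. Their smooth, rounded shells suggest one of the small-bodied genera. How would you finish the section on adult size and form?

First examine regional trawl samples that dug deeply and recovered abundant mud, including large thyasirids labelled as other species. Link any candidates to yours by prodissoconch or DNA. Sledges skim and cores cover little area, so every station could miss deep, rare or patchy large individuals. Ripe animals can still grow and change shape, which could alter your choice of genus.

If those samples show the same ceiling, small size is well supported. Without them, report observed maximum and ripe size separately, and call full-grown size and form unconfirmed. Evidence is limited, so present larger adults only as a possibility.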